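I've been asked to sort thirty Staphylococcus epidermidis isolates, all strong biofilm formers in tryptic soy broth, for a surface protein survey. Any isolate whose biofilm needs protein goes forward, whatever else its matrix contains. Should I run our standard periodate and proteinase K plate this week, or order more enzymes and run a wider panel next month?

The standard plate invites me to dismiss a component when attacking it does nothing. Yet a modified polymer may still bear load. Periodate can spare biofilms that depend on the polysaccharide PNAG, probably because it leaves the backbone uncut, so mixed matrices could look purely proteinaceous. Labs disagree on whether this occurs, and I'd check with dispersin B before making any claim about PNAG.

Could it change my list, though? Mixed and protein-only biofilms both qualify, and the protease wells identify both. I'll run the standard plate this week, with proteinase K at 100 µg/ml for two hours at 37°C, and forward the isolates that detach relative to buffer, labelled "protein contributes".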